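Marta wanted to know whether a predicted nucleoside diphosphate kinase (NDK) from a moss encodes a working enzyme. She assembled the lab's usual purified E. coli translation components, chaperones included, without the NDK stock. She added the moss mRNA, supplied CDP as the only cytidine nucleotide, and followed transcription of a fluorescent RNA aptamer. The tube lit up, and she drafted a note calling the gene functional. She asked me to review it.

The usual approach is to withhold purified NDK and credit any CTP to the added gene. Its flaw is that the other components bring E. coli NDK with them. A 0.1% impurity in a micromolar protein supplies nanomolar enzyme, so Marta's tube might have glowed without any moss mRNA.

Her most useful change is to remove trigger factor. Preparations of this chaperone can keep high NDK activity through purification that cleans other proteins, and translation proceeds without it. If the moss protein needs it, she should use only a batch shown to be clean.

She should then give the other tagged proteins two consecutive affinity purifications with stringent washes, and wash the ribosomes twice with 0.33 M KCl and 1% Triton X-100 before exchanging them into low-salt buffer. The annotation is supported if fluorescence then rises with moss mRNA above a no-mRNA control.

Cleaning may leave too little product to quantify on a gel, so she should save some original mix for expression checks. These precautions rest on one laboratory's preparations, which makes her own control essential.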